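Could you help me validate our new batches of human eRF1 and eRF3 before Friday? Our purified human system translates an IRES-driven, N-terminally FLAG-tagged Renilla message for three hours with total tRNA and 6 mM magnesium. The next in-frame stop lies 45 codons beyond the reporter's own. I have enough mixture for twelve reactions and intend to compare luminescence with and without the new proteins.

Judge the batches on an anti-FLAG blot, because good factors may barely raise luminescence. Without them, ribosomes apparently read past the stop and can still yield active enzyme.

Split each reaction between light measurement and a gel resolving your predicted extension, 45 × 0.11, or about 5 kDa. Treat an aliquot with RNase A to exclude attached tRNA. Working factors should replace longer, RNase-resistant products with normally sized protein. Not every laboratory sees this behavior, so check it alongside with a trusted batch.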